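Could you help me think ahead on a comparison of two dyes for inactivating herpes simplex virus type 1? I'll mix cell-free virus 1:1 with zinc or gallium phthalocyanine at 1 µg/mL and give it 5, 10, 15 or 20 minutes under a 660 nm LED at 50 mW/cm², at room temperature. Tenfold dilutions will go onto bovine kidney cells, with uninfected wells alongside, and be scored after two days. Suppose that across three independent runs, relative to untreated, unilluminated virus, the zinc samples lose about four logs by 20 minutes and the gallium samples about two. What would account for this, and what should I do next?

I'll start with the light budget. Twenty minutes at 50 mW/cm² delivers 60 J/cm², or about 2 × 10²⁰ photons per cm². The dye is roughly 0.5–1 µM, and phthalocyanines absorb strongly near 660 nm, so each molecule could be excited tens of times per second. That should supply ample singlet oxygen to damage an enveloped virus. Dye molecules vastly outnumber virions, and a shallow sample will absorb only around a tenth of the light or less, so neither dye supply nor shading worries me.

Could the light do this alone, given that the reference is unilluminated? Virions and water barely absorb at 660 nm, and I'd expect warming of a few degrees. Losing several logs in 20 minutes would need temperatures around 50 °C or above. Both dyes also receive the same exposure, so light alone cannot explain a hundredfold gap between them.

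I also wonder about dye carried onto the cells. The first tenfold dilution leaves at most 0.1 µg/mL, and the wells that determine the endpoint will usually contain far less. With the plates kept dark, that is unlikely to imitate a loss of several logs.

My reading is therefore photodynamic inactivation by both dyes, with zinc more effective under these conditions. Better envelope binding, less aggregation, stronger absorption at 660 nm or a higher singlet oxygen yield could each explain its advantage, and these titres cannot separate them. Next I'd repeat the time course at matched molar concentrations, adding dye-in-the-dark and light-only samples, both of which I expect to lose little infectivity. I'd record absorption spectra in the actual medium before and after illumination to reveal aggregation or bleaching, then compare singlet oxygen production and test whether a quencher such as histidine protects the virus.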